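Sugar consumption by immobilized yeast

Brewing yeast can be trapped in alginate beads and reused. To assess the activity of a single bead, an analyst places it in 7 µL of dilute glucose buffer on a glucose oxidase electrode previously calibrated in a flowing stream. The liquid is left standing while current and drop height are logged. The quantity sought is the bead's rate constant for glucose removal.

The sensor reports glucose indirectly, by oxidizing the hydrogen peroxide its enzyme releases. A stream sweeps away excess peroxide, whereas a standing drop can retain it. Applying the stream calibration may therefore exaggerate the sugar remaining.

Two controls decide the matter for a given apparatus. An adjacent electrode coated with enzyme-free hydrogel should carry little current compared with the sensor, and yeast-free drops should give the expected concentration after evaporation is considered. If both hold throughout the assay, convert directly.

When peroxide is appreciable, extract rates from the trace's shape. Record for several hours, remove background, and form y = I·V/V0 from current I, volume V, and initial volume V0. Coupled glucose and peroxide balances give y = a·exp(−kP·t) + c·exp(−kt). Determine kP from standing peroxide solution, fit k, and subtract the sensor's share, about S/(F·V0) for a thin film of calibration slope S, where F is Faraday's constant.

This treatment presumes uniform mixing and first-order uptake. It neglects yeast catalase and is unproven for beads, so check residual glucose chemically.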